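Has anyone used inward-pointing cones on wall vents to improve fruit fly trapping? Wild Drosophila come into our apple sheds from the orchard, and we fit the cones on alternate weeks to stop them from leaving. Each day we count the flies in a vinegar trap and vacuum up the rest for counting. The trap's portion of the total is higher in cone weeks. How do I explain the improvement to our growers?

Find out first whether the trap actually holds more flies in cone weeks. A cone that hampers leaving may hamper arriving too. With fewer loose flies in the shed, the trap's portion can grow even as its catch shrinks.

Make three columns for each shed-day: trapped, vacuumed and their sum. For each column, divide the mean with cones by the mean without them. Get confidence intervals from a count model that accounts for shed, week and seasonal trend. The trapped ratio divided by the vacuumed ratio is the odds ratio of your pooled portion, so you can see which column is responsible.

If more were trapped and the sum did not drop, tell growers that the cones may be sending flies to the trap. If trapping was level or down and you vacuumed fewer, tell them that the sheds held fewer flies, perhaps because fewer got in, and that better trapping remains unproven.

Other labs have had mixed outcomes from altering openings, so check this in your own sheds before giving advice.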